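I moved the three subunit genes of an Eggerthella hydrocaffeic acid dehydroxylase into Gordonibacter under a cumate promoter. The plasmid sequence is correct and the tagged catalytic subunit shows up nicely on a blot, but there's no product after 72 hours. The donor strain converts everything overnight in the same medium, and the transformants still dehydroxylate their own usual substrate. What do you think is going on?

My best bet is that your insert lacks accessory genes, so the subunits are made but stay inactive. The host's native activity suggests its general cofactor supply is fine, but Eggerthella dehydroxylases generally need their own cluster's accessory proteins, and a blot can't show cofactor loading.

In order of likelihood:

1. A maturation or electron transfer partner is missing. Express the whole donor cluster with its native ribosome binding sites, including every neighboring gene the substrate induces. Annotation predicts necessity poorly, so keep any hypothetical or helicase-domain genes along with the TorD/DmsD-like chaperone and ferredoxins. Check that all are transcribed under cumate, and build a version with the native promoters and regulator as a benchmark. Which genes your enzyme needs is uncertain, so trim only from a working construct, one gene at a time.
2. The complex is incomplete or mislocalized. The other subunits may translate poorly, or Tat export may fail if there is a signal peptide. Tag the partners, check the membrane fraction, and try five- to tenfold less cumate.
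3. The enzyme lacks substrate. Add the donor's transporter if the enzyme is cytoplasmic.

The quickest test is to assay anaerobic lysates with reduced methyl viologen and about 0.5 mM hydrocaffeic acid, alongside donor and empty vector controls, reading product by LC-MS. Grow the donor with substrate to induce it. Activity in your transformant's lysate points to electron delivery, localization or uptake, while activity only in the donor's points to maturation or assembly.

If the full cluster also fails, try an untagged version, then move to an Eggerthella strain lacking the activity or disrupt the gene in the donor.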